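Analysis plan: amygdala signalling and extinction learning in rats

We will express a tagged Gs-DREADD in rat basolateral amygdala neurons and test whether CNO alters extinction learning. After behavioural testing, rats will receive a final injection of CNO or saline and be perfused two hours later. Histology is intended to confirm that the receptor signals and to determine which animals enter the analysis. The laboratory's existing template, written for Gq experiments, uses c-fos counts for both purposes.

Choice of marker. We will not adopt the template's c-fos criterion. In mouse AgRP neurons, a Gs-DREADD that drives days of feeding produces no detectable c-fos increase at two hours, while phosphorylated CREB (pCREB) does rise. CREB phosphorylation may be insufficient by itself to induce c-fos in those cells. Gq activation there yields the reverse staining pattern. If rat amygdala neurons respond in a comparable way, the template would remove animals whose receptors worked. We will therefore evaluate both markers, with pCREB as the leading candidate.

Pilot. Three receptor-expressing rats will receive CNO at 1 mg/kg intraperitoneally and three will receive saline. All will be freely fed, handled alike and perfused at two hours. Adjacent sections will be stained for pCREB and c-fos together with known positive tissue. The tag will be immunostained if its fluorescence is too weak to identify cells.

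Measurement. A blinded scorer will calculate, for each rat, the percentage of receptor-positive cells containing each marker. The rat is the unit of analysis.

Decision after the pilot. If pCREB distinguishes CNO from saline, it will be the primary histological outcome. c-fos will remain descriptive unless the pilot shows that it tracks activation. If neither responds, we will review staining, dose and timing before starting the cohort.

Sample size. Histology groups will be sized for 80% power at a two-sided 5% level, using the pilot difference in the primary marker and its standard deviation between rats. No Gq effect size will be used. The extinction experiment will be sized separately on its own expected effect.

Main comparison. Receptor-expressing rats given CNO will be compared with expressing rats given saline and with reporter-only rats given CNO.

Inclusion. Eligibility will depend on tag expression and injection placement, assessed blind to behaviour. Every rat meeting those criteria will be analysed, whatever its c-fos count.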